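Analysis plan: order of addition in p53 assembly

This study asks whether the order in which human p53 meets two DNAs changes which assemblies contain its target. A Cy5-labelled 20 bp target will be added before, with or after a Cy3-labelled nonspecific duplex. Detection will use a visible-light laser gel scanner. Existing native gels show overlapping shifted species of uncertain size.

Fix each reaction mildly, resolve it by cold SDS-PAGE, and quantify both DNA colours at the protein bands. Short duplexes remain associated with fixed p53 under these conditions, even though glutaraldehyde reacts weakly with them. Each band thus reports an assembly's size together with its DNA content, which neither native mobility nor protein stain provides alone.

After the final addition, reactions will stand for 15 minutes at 25°C and receive 0.025% glutaraldehyde for 20 minutes. Unheated samples in SDS buffer will run on 4–12% MOPS gels at 4°C and 150 V. Fluorescence scanning will precede staining.

Measurement regions will cover the tetramer, at approximately 260 kDa, and its multiples. The primary outcome will be the double-tetramer to single-tetramer fluorescence ratio, calculated separately for each colour and compared across addition orders. Some Cy3 at the single tetramer is expected from nonspecific binding.

Because these labels replace the usual infrared dyes, fixed, unfixed and probe-only lanes will verify retention. Single-dye lanes will measure bleed-through, and protein-only and binding-defective samples will define background. Intensities will not be converted into affinities or absolute stoichiometries, since the proportion of DNA retained is unknown.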